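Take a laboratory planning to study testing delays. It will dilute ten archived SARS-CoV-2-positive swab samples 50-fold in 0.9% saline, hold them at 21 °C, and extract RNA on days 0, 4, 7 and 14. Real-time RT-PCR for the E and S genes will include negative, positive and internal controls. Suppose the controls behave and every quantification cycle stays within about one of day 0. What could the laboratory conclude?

Let's put the measurement on the board first. One quantification cycle is roughly a twofold change in template, which is close to ordinary variation between extractions and runs. We have ten specimens and two targets staying within that band for two weeks, and the controls argue against contamination, inhibition or failed runs.

We might worry that saline protects RNA less well than commercial transport medium, since it has no buffer, protein or antimicrobials. But any resulting loss would appear as rising cycle numbers, which is exactly what we are measuring. Even a tenfold loss would add about 3.3 cycles, and we see nothing like that. This makes physical sense, because much of the RNA is sheltered within particles or membranes, and short PCR targets can survive partial fragmentation. Saline could only have hidden a loss by causing it before the day-0 extraction, and that would be a question of initial recovery rather than delay. We don't need a commercial comparator to say that the signal held steady.

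We should also consider that the 50-fold dilution thins out the nucleases and microbes in the archived material. A mucus-rich fresh swab could decay faster, so we should describe the material tested when reporting the result. It would take a loss of several cycles to turn a typical positive negative, however, so this mainly matters for specimens already near the detection limit.

The laboratory can conclude that SARS-CoV-2 E and S gene targets in these saline-diluted samples are stable for at least 14 days at 21 °C, with no more than about a twofold change. That supports saline as a holding medium when RT-PCR testing is delayed at room temperature. The conclusion concerns RNA detection over the time and temperature tested, and says nothing about whether the virus remains infectious.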